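A system that provides its own stimulus may ignore ours. A nitric oxide donor excites isolated snail neurons but barely changes their voltage in intact ganglia, where locally made nitric oxide probably saturates the response. Blocking production lets the same dose work again, so the initial silence says little about sensitivity.

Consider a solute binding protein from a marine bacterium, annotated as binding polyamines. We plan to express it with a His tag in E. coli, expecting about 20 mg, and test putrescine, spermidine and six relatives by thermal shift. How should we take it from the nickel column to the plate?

The test substances also occur where the sample is made, and a sample that comes already supplied has little response left to give. E. coli, rich in polyamines, stands in for the ganglion, so a correct annotation could be wrongly rejected. With no production left to block after purification, we must remove what is bound.

After routine purification, such proteins can show no shift with their true ligand even at millimolar levels, despite equilibrium predictions. Exhaustive dialysis can uncover a shift of about 10 °C, probably by removing host ligand that keeps rebinding during a single dialysis. Use four successive buffer changes with strong agitation, and screen 30 µM protein with 1–2 mM compounds. If nothing responds, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, check for a cooperative melt and retest the same eight.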